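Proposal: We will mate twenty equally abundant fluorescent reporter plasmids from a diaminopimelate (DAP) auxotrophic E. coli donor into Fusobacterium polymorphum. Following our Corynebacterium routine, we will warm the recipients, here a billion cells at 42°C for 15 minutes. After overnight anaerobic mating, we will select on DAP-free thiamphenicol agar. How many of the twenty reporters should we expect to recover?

Review: Donor overgrowth is the obvious fear, but this donor cannot grow on plates lacking DAP. My concern is that the yield relies on a preparation borrowed from a distant organism. A stress that makes one bacterium a better recipient may do nothing for another, and when transfer is rare, the shortfall costs whole members of a pool.

The related F. animalis gives only 10^-8 to 10^-7 transconjugants per untreated recipient, and this heat step brings no significant gain in the one strain with evidence. If your species is similar, expect 10 to 100 transconjugants, representing roughly eight reporters to nearly all twenty. Absent ones could be mistaken for constructs the cells cannot tolerate.

What helps that F. animalis strain, about fourfold and for unknown reasons, is ethanol. It is only a candidate for your species, so split several independent cultures among heat, no treatment, and 12% ethanol for 15 minutes, washed out before adding donor. Count viable recipients before and after, and choose by total transconjugants. Then use the measured efficiency to supply enough cells for at least 120 independent transconjugants, which gives 95% odds of all twenty.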